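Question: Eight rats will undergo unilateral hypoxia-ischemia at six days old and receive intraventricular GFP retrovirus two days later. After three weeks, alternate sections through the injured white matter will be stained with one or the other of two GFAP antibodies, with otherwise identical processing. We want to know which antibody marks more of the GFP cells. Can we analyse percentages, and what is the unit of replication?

Model answer: These are fractions of a total that injury changes, which can mislead if the total differs between the conditions compared. That happens when hemispheres are compared. Retrovirus given at this time labels fewer cells on the injured side, probably because dividing progenitors die even as stem cells expand, so a higher astrocyte percentage there need not mean more astrocytes.

Here, however, both antibodies sample alternate sections of the same hemisphere. Any loss of founders is common to both series, and an antibody applied after fixation cannot change which cells were infected. The denominators differ only by sampling.

Percentages are therefore appropriate. Pool the sections for each antibody within each rat, calculate the percentage of GFP cells stained, and analyse the eight paired differences, with the animal as the replicate.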